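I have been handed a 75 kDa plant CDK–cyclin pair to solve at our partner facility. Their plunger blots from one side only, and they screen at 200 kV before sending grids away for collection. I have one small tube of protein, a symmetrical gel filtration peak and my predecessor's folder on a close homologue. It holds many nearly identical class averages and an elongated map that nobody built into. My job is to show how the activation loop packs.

That folder worries me, because it looks like preferred orientation. Blotting from one side still leaves two air–water interfaces, and gel filtration cannot tell me how particles will lie there.

I could request tilted collection, but a lone view at 30° fills just half of Fourier space, through effectively thicker ice. My tube will hardly stretch to detergent trials. I should therefore order the lysine-rich, 21-residue cryo-EM additive peptide now and have it for the first session.

I will prepare two aliquots on ice at 0.4 mg/mL, one with 200 µM peptide and one without. Both go onto plasma-cleaned holey gold in a cold, humid chamber, with blot time tuned for this plunger.

The 200 kV instrument can make the decision. I need 500 or more movies of each, taken through 3D refinement, to compare angle plots and directional resolution. The peptide has little track record, so I cannot assume it suits a plant complex. Only grids with widely spread views and unstreaked density get shipped. Failing that, I will consider trimming flexible domains, then detergent or tilt.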